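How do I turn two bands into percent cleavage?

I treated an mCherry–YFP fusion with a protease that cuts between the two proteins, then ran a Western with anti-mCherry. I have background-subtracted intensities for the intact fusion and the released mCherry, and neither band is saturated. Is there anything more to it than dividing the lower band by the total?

Confirm that ratio before calling it percent cleavage. Blots can detect released mCherry so much less efficiently than intact fusion that an apparent tenth could really be half, even with unsaturated bands. Repeat your calculation on an anti-GFP blot of the same samples to follow the YFP side. Because similarly sized fragments could both be missed, also measure FRET loss, scaled between uncut and fully cut controls, which needs no transfer. How widespread this bias is remains uncertain. Without those checks, report "share of mCherry signal" and say cleavage may be much higher.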